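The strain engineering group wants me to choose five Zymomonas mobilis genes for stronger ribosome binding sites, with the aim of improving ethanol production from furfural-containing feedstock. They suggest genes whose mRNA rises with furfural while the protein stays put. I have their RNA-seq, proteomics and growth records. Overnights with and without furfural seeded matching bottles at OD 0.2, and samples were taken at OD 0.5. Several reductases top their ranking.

Their ranking is useful only if a flat protein ratio means weak translation. With f = 0.2/0.5, 40% of the sampled biomass came from the overnights, so I could end up redesigning genes that translate perfectly well.

My main worry is the control. Its overnight may have built up acetaldehyde and induced these reductases, while the furfural overnight cleared its aldehyde and eased off. The control would then begin with more enzyme. Matching bottles would not prevent that, and discarding known stationary-phase genes would not catch it.

Before ordering constructs, I will have each candidate measured in both inocula, relative to steadily growing controls. With treated level T, control level C and a constant mRNA ratio r, a stable protein should give (0.4T + 0.6r) / (0.4C + 0.6). Hypothetically, r = 5, T = 2 and C = 8 give 1 with normal translation.

I will set aside genes explained this way and retest using precultures kept exponential for about eight doublings. Those still discordant merit a check of protein stability and then redesign. For now, I will tell the group that carryover is plausible and the data may not support five targets.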